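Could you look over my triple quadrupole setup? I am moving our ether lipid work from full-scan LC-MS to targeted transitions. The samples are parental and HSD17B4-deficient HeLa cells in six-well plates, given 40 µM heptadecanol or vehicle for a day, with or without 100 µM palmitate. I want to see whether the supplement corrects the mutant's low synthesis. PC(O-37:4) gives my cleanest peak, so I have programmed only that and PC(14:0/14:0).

Add transitions for PE(O-39:7) and PE(14:0/14:0) before injecting. Whatever the detector, PC alone can miss this rescue. In beta-oxidation mutants, palmitate brings ether PE nearly back to normal without moving ether PC, while parental ether PC drops substantially.

Divide each marker's area by its class standard's area, multiply by standard amount, and divide by mg protein. Subtract the corresponding unlabeled control.

Base your answer on the mutant's PE increase, shown against parental cells both with and without palmitate. Present PC separately as a secondary result, because pooling would understate recovery.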